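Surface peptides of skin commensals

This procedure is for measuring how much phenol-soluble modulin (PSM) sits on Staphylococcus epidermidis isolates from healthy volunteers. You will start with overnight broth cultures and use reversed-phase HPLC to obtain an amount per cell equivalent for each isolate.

1. Pellet 5 ml without digesting it. In overnight Staphylococcus aureus Newman, lysostaphin followed by 2% CHAPS recovers less PSM than washing intact cells. That loss is not established in S. epidermidis, but guard against it.
2. Vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride to release surface peptide.
3. Centrifuge at 20,400g for 5 minutes to remove the cells.
4. Quantify the supernatant against matching PSM standards. Since some peptide may stay behind, record the amount as extractable surface PSM.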